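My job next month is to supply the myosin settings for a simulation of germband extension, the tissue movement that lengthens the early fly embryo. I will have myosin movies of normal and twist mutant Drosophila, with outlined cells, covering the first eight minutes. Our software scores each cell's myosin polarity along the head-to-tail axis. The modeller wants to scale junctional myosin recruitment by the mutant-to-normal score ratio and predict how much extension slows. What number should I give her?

I can't give her that ratio yet. The score equals A·cos(2δ), where A is polarity amplitude and δ is misalignment from the body axis, so 30° halves it without removing myosin. In the early germband, alignment differences exaggerate the gap between twist and normal embryos. Amplitude shows no clear gap, although it briefly climbs slightly faster in normal embryos. Her model could turn a direction difference into a recruitment defect.

I'll synchronise the movies to extension onset, mask cell corners and computationally unstretch the cells. The period-2 Fourier component of each perimeter's intensity gives me A and the polarity angle before any averaging. Then I'll compare A, its change from one minute before to one minute after each frame, and absolute δ, with embryos as replicates.

"Are you sure that will close the gap in ours?" she asks.

No. Labs get different results, so our movies must decide. She will get amplitude and alignment as separate inputs. If amplitude or its rate differs, I'll measure myosin density on back-to-belly junctions before she changes recruitment.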